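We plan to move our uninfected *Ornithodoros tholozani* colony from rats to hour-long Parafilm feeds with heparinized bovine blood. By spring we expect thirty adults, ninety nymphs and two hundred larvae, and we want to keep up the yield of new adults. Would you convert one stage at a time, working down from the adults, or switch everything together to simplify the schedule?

Either route ends with a single device feeding every size of animal. Such arrangements can fail at the small end, and when older individuals are long-lived, a population can look healthy long after it has stopped replacing itself.

Your nymphs and adults should take to the film, provided that you perforate it for first-stage nymphs. The larvae mostly won't, probably because they are too small to get attached. Switch everything together and you risk a gap in new nymphs, and later in adults. So convert by stages, and change the plan for the last one.

Larvae of this species can do without both rat and membrane, because they survive and feed while lying in blood overnight. Take them 14–32 days after hatching and immerse five per tube in 100 µL of your blood, which should be *Borrelia*-negative and no more than a week old, at 35°C. In the morning, wash three times with phosphate-buffered saline, dry them, and house the engorged ones individually with ventilation. Begin with a few tubes, and move the rest over once those yield nymphs.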